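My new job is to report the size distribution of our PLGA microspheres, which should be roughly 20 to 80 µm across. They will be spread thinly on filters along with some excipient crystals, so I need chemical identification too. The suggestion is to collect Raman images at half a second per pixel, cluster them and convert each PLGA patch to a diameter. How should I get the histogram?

Patch sizes could distort my histogram. Fast maps lose polylactide particles and much of their area, apparently through spectra too weak to classify, and PLGA might suffer likewise. I will measure well-separated spheres in an optical image and identify each by a library match to a 20-second spectrum near its centre, listing failures as unidentified. Since outcomes vary between labs, I will also map a few of those fields and compare counts and diameters. Unless they agree within our sizing tolerance, I will build the histogram from the optical diameters.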